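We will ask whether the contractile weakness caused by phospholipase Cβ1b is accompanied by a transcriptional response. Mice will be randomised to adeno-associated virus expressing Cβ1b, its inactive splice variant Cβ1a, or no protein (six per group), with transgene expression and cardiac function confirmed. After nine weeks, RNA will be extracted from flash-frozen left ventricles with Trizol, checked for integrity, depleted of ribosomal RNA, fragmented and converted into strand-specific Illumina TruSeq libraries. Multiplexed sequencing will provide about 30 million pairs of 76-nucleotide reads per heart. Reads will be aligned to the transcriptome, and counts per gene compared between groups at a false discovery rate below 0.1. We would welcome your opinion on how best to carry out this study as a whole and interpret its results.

Your design suits the question, so I have followed the RNA through it to see where a response could be lost. It starts in mixed tissue, where untransduced cells dilute myocyte changes and fibrosis or inflammation can add signals of their own. With good cardiac transduction, dilution should be modest, because myocytes supply much of ventricular RNA. Take the same region from each heart, and keep a piece for histology to check composition.

During depletion and library preparation, uneven rRNA removal, fragmentation or amplification could add variation between replicates. To mask a response, that would have to rival the differences between mice, roughly 10–30% for many well-expressed genes. Intact RNA processed together usually contributes considerably less, and lane effects are small when libraries are pooled. Use a depletion kit that covers mitochondrial rRNA, which is abundant in heart. Even if mitochondrial mRNAs take roughly a third of your reads, 30 million pairs leaves adequate depth.

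At counting, both transgenes will merge with endogenous Plcb1, and vector DNA carried through Trizol could add reads. This affects essentially one gene. Treat with DNase, add the vector sequences to the reference, and distinguish the variants by their different 3′ ends.

I would go ahead as planned. Balance the groups across preparation batches, run the whole pool on every lane, and check residual rRNA, gene-body coverage and sample clustering. Count with the correct strand setting, normally reverse for stranded TruSeq, and use DESeq2 or edgeR to compare Cβ1b with both controls, and Cβ1a with empty vector. Changes seen against both controls, perhaps including Nppa, Nppb and Myh7, would show a Cβ1b-specific response accompanying the weakness, although they could be either causes or consequences of it. Few changes despite confirmed expression and dysfunction would argue against a large ventricular transcriptional response at nine weeks and make post-transcriptional mechanisms, such as altered calcium handling, worth pursuing.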